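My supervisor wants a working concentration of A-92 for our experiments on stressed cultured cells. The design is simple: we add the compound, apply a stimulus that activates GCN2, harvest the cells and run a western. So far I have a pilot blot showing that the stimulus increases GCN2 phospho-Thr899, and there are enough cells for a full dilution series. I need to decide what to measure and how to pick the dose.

These bands arise because activated GCN2 phosphorylates both itself, at Thr899, and eIF2α, at Ser51. A-92 can block the second event while largely sparing the first. If I waited for Thr899 to vanish, I might reject a working drug or overshoot, and a few times the useful dose can raise phospho-eIF2α without any stimulus.

I will therefore blot for phospho-Ser51, total eIF2α and a loading control. Stressed and unstressed cultures will each get vehicle or twofold steps from 1.25 to 20 µM, timed as in our main experiment. From each stressed lane's phospho-to-total ratio, I will subtract the unstressed vehicle ratio, then divide by the increase that stress causes in vehicle. My dose is the lowest that leaves almost none of that increase and keeps its drug-only lane at or below baseline. Strong phospho-GCN2 will not disqualify it.

The evidence is limited and varies among labs, so I will check against stressed GCN2-deficient cells. Their phospho-eIF2α level also becomes my target if our stimulus activates PERK, PKR or HRI.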